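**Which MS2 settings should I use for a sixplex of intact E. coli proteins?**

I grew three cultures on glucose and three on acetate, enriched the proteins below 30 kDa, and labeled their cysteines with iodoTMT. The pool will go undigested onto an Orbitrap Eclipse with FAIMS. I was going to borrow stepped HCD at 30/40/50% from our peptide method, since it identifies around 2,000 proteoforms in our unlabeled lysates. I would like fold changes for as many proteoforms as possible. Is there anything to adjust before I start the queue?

**Best answer**

Fragment every precursor twice, once by CID at 25% normalized collision energy to identify it and once by HCD at 80% to quantify it.

Whole proteins need far more energy to shed reporters than to give useful sequence ions. With your borrowed settings, perhaps only a quarter of the cysteine-containing identifications will have all six channels. Those few ratios can look excellent, so the loss is easy to miss. Paired scans cost about 30% of your identifications but roughly double the number quantified.

1. Estimate your yield as identifications × cysteine-containing fraction × reporter completeness. Assuming 40% contain cysteine, your current plan predicts 2,000 × 0.4 × 0.25 = 200. Paired scans predict 1,400 × 0.4 × 0.6, or about 340. Note that completeness still reaches only about 60%.
2. Isolate with a 2 m/z window. Going wider tends to compress ratios, and going much narrower loses quantifications for little benefit.
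3. Step the FAIMS compensation voltage, which can raise yield severalfold and lessen compression. More negative values favor smaller proteoforms.
4. Use FLASHDeconv to combine reporters from all scans whose deconvolved precursor masses agree within 10 ppm and 30 seconds, including unidentified scans.
5. Retain only proteoforms with a cysteine and six reporters. Reporters on a cysteine-free hit point to co-isolation.
6. If you need more depth, fractionate the pooled sample, but expect a doubling to cost many times the instrument hours.

Before committing the queue, run a pilot and replace my completeness value with your own, counted among cysteine-containing hits. Check compression separately by mixing a proteome labeled at known ratios into a second one labeled equally across channels. These energies have not been widely optimized, and the yields rest on one instrument, so treat both as starting points.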